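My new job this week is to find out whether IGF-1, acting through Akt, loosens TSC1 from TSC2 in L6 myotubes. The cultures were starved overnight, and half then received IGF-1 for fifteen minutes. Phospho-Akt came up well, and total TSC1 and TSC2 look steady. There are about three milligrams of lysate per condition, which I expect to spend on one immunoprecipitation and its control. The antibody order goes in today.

The bait matters most here. Akt occupies very few TSC complexes, so anti-TSC2 would mostly collect bystanders, burying even a dramatic change in those few. I will order pan-Akt, which captures the kinase from starved and stimulated cells alike, and blot its eluates for Akt, TSC2 and TSC1, with IgG showing the background. My readout is TSC1/TSC2. A decrease after IGF-1, with TSC2/Akt holding level, would point to altered complexes on Akt. Should both subunits fade in proportion, Akt is just carrying less complex.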